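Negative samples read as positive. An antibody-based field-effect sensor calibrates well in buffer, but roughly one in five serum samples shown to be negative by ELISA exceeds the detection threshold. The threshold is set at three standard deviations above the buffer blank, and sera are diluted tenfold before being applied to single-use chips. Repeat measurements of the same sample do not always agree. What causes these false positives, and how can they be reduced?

The likeliest cause is the threshold. A buffer blank omits the background and variation that serum adds, so ordinary negatives can exceed it. Reset it using at least 20 individual negative sera, ideally 60, taking the 95th percentile for about 95% specificity. Calibrate in tenfold diluted negative serum, then check independent negatives and weak positives.

The inconsistent repeats suggest that chip variation and nonspecific adsorption also contribute. Subtract an isotype control gate, block with 1% BSA or casein, and wash with 0.05% Tween 20. Check each gate's response to negative serum before subtracting, since even proteins that rinse away may shift a blocked control's potential and create apparent signal. Take baseline and final readings in the same buffer at fixed times, because residual serum alters pH and ionic strength.

Samples that are consistently positive may contain heterophilic antibodies or rheumatoid factor. Adding about 100 µg/mL nonimmune IgG from the capture antibody's species usually reduces this interference.

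To separate these causes, run several false positives and clear negatives on three chips each. Scatter within samples implicates the chips or handling, whereas consistent differences implicate the serum. Suppression by nonimmune IgG supports antibody interference. Also check whether the sensor detects real analyte below the ELISA cutoff.

If overlap remains, define an equivocal zone and confirm those samples by ELISA.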